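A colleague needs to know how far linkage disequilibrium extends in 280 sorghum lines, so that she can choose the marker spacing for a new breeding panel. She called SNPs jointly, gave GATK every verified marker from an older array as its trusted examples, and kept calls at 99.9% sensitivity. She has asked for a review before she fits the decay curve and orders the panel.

Trusting the whole array is customary, but some genuine markers will be badly measured in her reads. Recalibration learns from them and relaxes its cutoff to retain them. The false SNPs admitted alongside them make linkage disequilibrium appear to decay faster, so she could buy a needlessly dense panel. She should remove markers showing QD < 2, FS > 60, MQ < 40 or SOR > 3 in her own calls, recalibrate the raw file with the rest as both training and truth, and only then estimate the spacing.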